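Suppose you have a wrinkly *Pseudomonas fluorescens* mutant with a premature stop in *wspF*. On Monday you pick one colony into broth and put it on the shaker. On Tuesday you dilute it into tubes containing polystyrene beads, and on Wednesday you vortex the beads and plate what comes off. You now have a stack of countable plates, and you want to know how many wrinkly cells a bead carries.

You might count everything, reasoning that you began with one colony and that beads select sticky cells. But look at the colonies first. Matrix is expensive, and smooth variants, probably carrying suppressor mutations, can spread even in those two days. Attachment does not reliably exclude them.

Be ready for something like a fifth to two fifths of your colonies to be smooth. If a third are, calling them all wrinkly makes your answer half again too high. The evidence for that range is narrow, so find your own figure.

Keep two tallies, with an equally old ancestral plate beside you as the smooth reference. Multiply each tally by the dilution factor and by recovery volume over plated volume. That gives colony-forming units per bead. Report the total, the wrinkly count and the smooth share.

Next time, start three or more cultures from separate wrinkly colonies, break up their clumps, and plate Tuesday's inocula too. Only by scoring both ends can you tell whether smooth cells accumulated before or after they met the beads.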